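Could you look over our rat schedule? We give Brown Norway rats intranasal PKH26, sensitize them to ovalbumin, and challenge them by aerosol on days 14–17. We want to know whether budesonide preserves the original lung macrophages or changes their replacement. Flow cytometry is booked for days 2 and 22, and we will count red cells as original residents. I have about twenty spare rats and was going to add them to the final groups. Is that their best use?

I would spend them inside the challenge period. Dendritic cells can briefly acquire PKH26 during allergic inflammation, so days 2 and 22 could both look clean while the dye marks other cells in between.

1. On days 15 and 18, take three or four labeled ovalbumin rats and as many labeled saline rats. Include a challenged rat without dye to set autofluorescence.
2. Identify dendritic cells with markers validated in rats before viewing PKH26. Gate monocytes and granulocytes too, although they can remain negative while dendritic cells take up dye.
3. Report each population's positive count, and that count divided by its total.
4. On day 2, measure alveolar and interstitial macrophage labeling separately. Dye in the interstitial gate does not mean dosing failed. Use each value as that compartment's baseline.

If dendritic cells rise above controls, exclude them more strictly, see whether the budesonide effect holds, and seek evidence of residency beyond the dye. This concern rests on limited mouse evidence, so these harvests must tell you its size in rats.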